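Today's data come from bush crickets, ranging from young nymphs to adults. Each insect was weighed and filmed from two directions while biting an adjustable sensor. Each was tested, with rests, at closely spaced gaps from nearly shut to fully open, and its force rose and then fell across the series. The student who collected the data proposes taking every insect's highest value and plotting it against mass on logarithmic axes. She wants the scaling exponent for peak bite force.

Go ahead with her plan, and fit the ordinary regression to the individual maxima.

When would we need more than that? Imagine that all the insects had bitten at one gap. The little ones would have opened wider, and each would have delivered some unknown fraction of its peak. Since the best angle can itself change with size, we couldn't even say who was most disadvantaged. We would have to estimate the optimum by size class before correcting anything.

But look at what she did. Every insect worked through its range of gapes, and its force climbed and came down again. Wherever its optimum lies, she has measured there or very close by. The fraction of peak is already about one, and a muscle model would only add assumptions.

So here are the steps. First, use the two camera views to locate the joint axis and contact point for each bite. Divide the reading by the cosine of the angle between the bite direction and the sensor axis, because the sensor registers only the component along that axis.

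Second, multiply by the contact out-lever divided by the tip out-lever, measuring both perpendicular to the joint axis. This expresses every bite at the same place on the jaw. If the sensor's response depends on where it is pressed, apply that calibration too.

Third, select the highest standardised force for each insect. That gives one point per animal, so repeated bites aren't counted as independent individuals.

Fourth, fit log F = log a + b log m, where F is that force and m is body mass. Inspect the residuals for curvature and uneven spread.

Finally, report b with its confidence interval. You can compare it with two thirds, the value expected if shape and muscle stress stay constant as the animals grow.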